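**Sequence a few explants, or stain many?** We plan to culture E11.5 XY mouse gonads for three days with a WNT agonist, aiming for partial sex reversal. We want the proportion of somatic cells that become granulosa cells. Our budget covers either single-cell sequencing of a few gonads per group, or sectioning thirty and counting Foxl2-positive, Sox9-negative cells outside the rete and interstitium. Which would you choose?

**Best answer.** Your staining option carries a definition from normal tissue into tissue whose development you are redirecting. Populations that hardly mattered when such a definition was drawn up can come to satisfy it, and all get added to the total. Immunologists meet this when counting innate lymphoid cells with a lineage reporter: T cells carry it too, and those showing little antigen receptor escape exclusion.

Your likely intruders are supporting-like cells, a Pax8-expressing population normally found by the rete. In XY Znrf3 mutants, where WNT signalling is also raised, they multiply, express Foxl2 and appear to reach the ovarian poles, so excluding rete and interstitium still overcounts granulosa cells. Your agonist may do likewise, and thirty gonads wouldn't average that away.

I would sequence. Keep gonads separate, cluster them with stage-matched, untreated XX and XY explants of the same strain, and count granulosa cells, supporting-like cells and precursors separately. That should show whether the expansion happens in culture. For any sections you do cut, add Pax8 and set its threshold from negative-control background, because the Foxl2-rich supporting-like cells express it most weakly. Label those counts provisional, since no known marker cleanly separates the two types.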